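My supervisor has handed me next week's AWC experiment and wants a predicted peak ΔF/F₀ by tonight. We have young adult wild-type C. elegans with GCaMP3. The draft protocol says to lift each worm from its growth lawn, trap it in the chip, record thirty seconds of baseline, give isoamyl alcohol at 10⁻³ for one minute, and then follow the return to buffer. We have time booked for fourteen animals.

The usual shortcut would be to take a published removal response and trim it a little for well-fed worms, but that could be wrong by the whole peak. The familiar response depends on prior food deprivation. Our worms will have just been eating, so my prediction is a mean ΔF/F₀ of about zero, even at this concentration.

If we want a rise, I need to add a stay on a food-free plate. I don't know how long, so I'll request enough microscope time for 0, 15, 30, 60 and 120 minutes, with ten different animals at each. Other labs' findings are mixed, and the zero-minute group will test my flat prediction. We'll keep the earliest time that works consistently, always counting from lawn to stimulus.

I'll use the opening thirty seconds for F₀ and plot (F − F₀)/F₀, showing single-worm peaks with the average. I also want matched runs without odor, so that I don't mistake noise or spontaneous activity in hungry worms for a response.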